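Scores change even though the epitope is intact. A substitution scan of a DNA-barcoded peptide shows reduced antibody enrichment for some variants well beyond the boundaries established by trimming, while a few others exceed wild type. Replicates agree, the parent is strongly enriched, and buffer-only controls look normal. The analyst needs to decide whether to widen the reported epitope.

**Likely cause:** Flanks are not necessarily neutral. In PepSeq, a newly introduced lone cysteine generally reduces enrichment wherever it falls, despite the avidity that dimerisation might seem to promise. Other flanking substitutions can move scores considerably in either direction, with no consistent amino acid preference.

**Action:** Keep the current boundaries while making these checks.

1. Regroup the flanking variants by incoming amino acid and compare each group with the wild-type replicates.
2. Estimate the cysteine penalty as the median of Z(cysteine variant) / Z(wild type).
3. Use the spread of all other flanking variants to judge how much movement context can explain.
4. Accept a position as critical only if most substitutions abolish binding, for example if at least 12 of 19 give mean Z below 5. Reject any call supported only by cysteine.
5. Compare accepted positions with the trimming map, and test important discrepancies with an independent binding assay.

**Caution:** The cysteine pattern has limited support and no confirmed mechanism. Do not assume it for reducing buffers, cysteine-containing parents, folded proteins or other platforms.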